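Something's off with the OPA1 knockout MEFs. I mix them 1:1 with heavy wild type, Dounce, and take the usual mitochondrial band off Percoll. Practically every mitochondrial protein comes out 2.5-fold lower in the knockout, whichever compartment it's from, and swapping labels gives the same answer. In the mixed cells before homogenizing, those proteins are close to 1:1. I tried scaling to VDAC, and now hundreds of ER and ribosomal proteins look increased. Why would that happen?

Most likely you're recovering fewer knockout mitochondria. The proteins are 1:1 before homogenizing, and every compartment drops together regardless of label, which points to loss of whole organelles during the prep. Scaling to VDAC multiplies every knockout ratio by 2.5, so ER and ribosomal contaminants recovered equally from both lines now look increased.

OPA1 loss fragments mitochondria and disrupts their cristae, so my first bet is that they band elsewhere on Percoll or stay in the supernatant of the crude mitochondrial spin. They may also break more easily in the Dounce.

Run one prep and measure SILAC ratios in the low-speed pellet, crude mitochondrial pellet, supernatant and each gradient fraction. If the crude pellet is 1:1, the gradient is responsible, so collect a wider region. If knockout membrane and matrix proteins both remain in the supernatant, spin harder, around 12,000 to 15,000 g for 15 minutes. If mainly soluble matrix proteins appear there, use fewer strokes. Westerns for VDAC and citrate synthase also work, but need separate preps of each line.

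For your existing data, normalize only annotated mitochondrial proteins to their own median, remembering that the recovered knockout mitochondria may be an unrepresentative subset. Use the whole-cell ratios for abundance per cell, and fall back on those or the crude pellet if recovery stays uneven.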